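A drug vehicle should carry a compound into an infected mouse and do nothing else. Mixtures of DMSO and polyethylene glycol, however, can restrain bacteria and calm inflammation. Animals given vehicle alone are then partly treated, and the drug's advantage looks small.

Comet assays use repair inhibitors to turn hidden DNA lesions into measurable breaks. For unknown reasons, a dose that suits bronchial monolayers raises background damage in differentiated airway cultures. In each case, the control condition consumes some of the range in which an effect could appear.

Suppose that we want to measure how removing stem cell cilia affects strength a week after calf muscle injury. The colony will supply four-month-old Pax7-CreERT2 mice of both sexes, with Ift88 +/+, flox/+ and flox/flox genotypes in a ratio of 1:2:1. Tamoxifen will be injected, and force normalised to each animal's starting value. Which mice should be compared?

One candidate baseline is itself partly treated. Induced flox/+ mice, like the solvent-dosed animals and inhibited cultures, start some way towards the outcome, so using them would understate the strength lost with cilia. An inhibitor can be titrated down, but weaker induction would compromise the knockouts too. As with the vehicle, the answer is substitution.

Deleting just one Ift88 allele can leave muscle stem cells with fewer cilia and muscle with poorer regeneration. Compare flox/flox mice with +/+ littermates, both Cre-positive and both given tamoxifen. Allow about four Cre-positive mice for each mouse needed in one group, and exclude heterozygotes or report them as a third, partial-loss group.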